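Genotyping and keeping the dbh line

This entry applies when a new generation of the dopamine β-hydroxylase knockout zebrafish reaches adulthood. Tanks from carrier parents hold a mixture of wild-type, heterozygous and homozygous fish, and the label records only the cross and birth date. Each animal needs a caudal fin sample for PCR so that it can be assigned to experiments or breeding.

1. **Use 0.08 mg/ml tricaine for every untyped fish, including the first.** The ordinary 0.16 mg/ml bath often kills adult homozygotes, which survive at half strength. Appearance will not identify them, and cutting the dose after a death comes too late. Known wild types may have the ordinary dose.

2. **Mix and label a dedicated buffered bath.** Stock volume is final concentration times final volume divided by stock concentration. For 400 ml, combine 8 ml of 4 mg/ml stock with 392 ml of system water. The label prevents confusion with full-strength baths.

3. **Work on one animal at a time.** Cut when it has rolled over and ignores a gentle tail pinch but is still breathing evenly. This keeps exposure short.

4. **Never top up the bath for slow fish.** Induction may take longer, and nothing between the two doses has been shown to be safe. If a fish keeps responding, recover it without sampling and ask the veterinarian about another approach.

5. **Return it to fresh system water immediately.** Flush the gills if breathing becomes irregular, and stay until swimming is normal. Look again later that day and the next morning so that delayed trouble is noticed.

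6. **Record recovery times, and genotype any dead fish.** Our dose is a working value from one laboratory, and the mechanism is unknown, so compare outcomes by genotype. An incross of N fish should contain N/4 homozygotes, with a standard deviation of √(3N/16). They reach adulthood in normal proportions, and deaths clustered among them after clipping implicate the procedure.

7. **Keep the stock going with heterozygotes.** Homozygotes sometimes die during mating or soon afterward. When an experiment needs half-mutant clutches, cross homozygous females to heterozygous males, keep backups, limit netting and inspect the females afterward.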